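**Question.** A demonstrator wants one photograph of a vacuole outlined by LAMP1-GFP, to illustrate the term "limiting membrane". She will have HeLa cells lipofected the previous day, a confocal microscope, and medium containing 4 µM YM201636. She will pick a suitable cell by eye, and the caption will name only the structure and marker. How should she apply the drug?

**Model answer.** The drug follows another treatment in the same dish, where residue may reduce the amount that stays dissolved. YM201636 can precipitate with transfection reagents, so experiments that depend on its dose call for at least three washes with complete medium.

Some loss may well occur here, but it misleads only when something is inferred from the concentration or the strength of response. She infers nothing from either. Mild vacuolation occurs even at 100 nM, and a vacuole formed at a reduced dose illustrates the term equally well.

She can simply replace the old medium with warm drug medium, incubate for about four hours, and photograph a clearly outlined vacuole.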